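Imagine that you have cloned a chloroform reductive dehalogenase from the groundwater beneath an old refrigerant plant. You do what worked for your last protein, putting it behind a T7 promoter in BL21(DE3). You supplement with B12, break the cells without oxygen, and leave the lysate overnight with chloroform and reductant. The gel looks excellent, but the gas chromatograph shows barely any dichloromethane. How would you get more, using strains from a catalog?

That peak comes only from molecules holding cobalamin and both iron-sulfur clusters, while the gel counts empty ones too. So use trc in DH5α, which can deliver much more activity even with its own B12 uptake.

Then add the uptake genes btuCEDFB on high-copy pRSFDuet. Yes, that is a T7 vector in a host without T7 polymerase. It can nevertheless double cobalt loading and activity, perhaps through background transcription.

Support is still slim, so compare product per amount of cells, changing only the host, then swapping the helper for empty vector.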